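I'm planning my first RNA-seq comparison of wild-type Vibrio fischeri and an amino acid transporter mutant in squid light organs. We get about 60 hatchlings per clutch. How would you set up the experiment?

I'd compare the strains at 48 hours across four clutches, treating each clutch as a replicate. Assuming you want bacterial transcripts, pilot one pool first, because host RNA dominates.

1. Split each clutch into 25 animals per strain and 10 uninoculated controls.
2. Inoculate with about 5,000 CFU/mL for three hours.
3. Check luminescence and plate five animals per strain, since poorer colonization alone changes expression.
4. Pool the other 20 organs in RNAlater, always at the same time shortly before dawn venting.
5. Deplete host and bacterial rRNA, avoid poly(A) selection, and start around 50 million reads per library.
6. Analyze in DESeq2 with clutch as a blocking factor.

If bacterial reads are scarce, use freshly vented cells. For the host response, use poly(A) libraries and sequence uninoculated animals too.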